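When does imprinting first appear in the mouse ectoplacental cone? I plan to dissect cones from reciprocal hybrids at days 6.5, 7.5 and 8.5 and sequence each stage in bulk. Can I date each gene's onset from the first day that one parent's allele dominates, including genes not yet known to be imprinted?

People usually correct against bulk maternal tissue and trust what remains, but this risks counting the mother's RNA as fetal. In late mouse placenta, some genes expressed by maternal cells bordering invasive trophoblast stay strongly maternal after correction. Nobody should assume it works better in cones, where its performance is not established. Check whether new autosomal calls skew maternal compared with validated ones, and whether an atlas for those days places them in maternal cells. Report new maternal autosomal candidates as unresolved, and assign onset dates only after confirming bias in fetal transcripts.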